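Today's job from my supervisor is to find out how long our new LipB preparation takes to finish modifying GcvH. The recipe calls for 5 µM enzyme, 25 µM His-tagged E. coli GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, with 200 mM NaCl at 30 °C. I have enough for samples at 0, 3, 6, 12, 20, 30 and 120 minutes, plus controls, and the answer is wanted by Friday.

The essential step is to quench into SDS loading buffer, run a 12% SDS gel and score the lower GcvH band as product. Octanoylation makes this protein run noticeably faster. If I went by the added 126 Da, I would expect nothing visible and skip the easiest assay I have. Small acidic proteins take up SDS poorly, though, so that arithmetic tells me little about mobility.

I'll have the tubes ready with enough buffer for 1× final, and hold them at −20 °C until the series is complete. A blend of apo protein and the two-hour sample goes on first, so I can find a load and run length that give two clean bands. The full gel gets apo and no-enzyme lanes as position markers.

Then I'll look for the time at which the upper band is gone and lower / (upper + lower) stops rising, with LipB excluded. I mustn't write off the faster band as proteolysis, and an intact mass will settle its identity. Any percentages I quote will need calibration with known mixtures and a few HPLC checks.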